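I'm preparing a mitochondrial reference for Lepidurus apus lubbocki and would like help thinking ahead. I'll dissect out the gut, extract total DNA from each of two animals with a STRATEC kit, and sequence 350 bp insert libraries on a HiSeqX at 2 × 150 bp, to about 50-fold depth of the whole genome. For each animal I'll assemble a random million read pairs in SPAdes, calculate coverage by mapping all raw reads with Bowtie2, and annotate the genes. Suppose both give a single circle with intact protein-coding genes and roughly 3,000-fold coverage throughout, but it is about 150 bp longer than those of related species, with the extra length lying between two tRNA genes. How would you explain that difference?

Total DNA includes any nuclear copies of mitochondrial sequence, so I would first ask whether those could supply the extra segment. A single nuclear copy would contribute about 50-fold coverage against 3,000-fold for the mitochondrion. Subsampling preserves that sixtyfold disadvantage, so SPAdes should follow the mitochondrial path. If the segment were only nuclear, mapping all the reads back would show a deep trough there, with true mitochondrial reads clipped or gapped at its edges. Hiding that would take dozens of nearly identical nuclear copies, and even then the flanks would carry both sources. Even coverage and intact genes in both animals make this very unlikely.

An assembler can also miscount a tandem repeat. However, 350 bp fragments can bridge a 150 bp segment, and a false duplication would dilute local coverage and make spanning pairs appear about 150 bp too far apart. Your coverage already argues against this, and the insert sizes in the existing alignment offer an easy confirmation.

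I would explain the difference as a real stretch of additional mitochondrial sequence, most likely a non-coding intergenic spacer. Such spacers commonly arise through replication slippage, or through tandem duplication followed by decay of the spare copy, often beside tRNA genes. Compare it with the neighbouring genes and control region, and look for repeats or a remnant tRNA fold, which might reveal its origin. Keep it in the reference and annotate it as an intergenic region present in both animals, without assuming that it has a function or is fixed throughout the taxon.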